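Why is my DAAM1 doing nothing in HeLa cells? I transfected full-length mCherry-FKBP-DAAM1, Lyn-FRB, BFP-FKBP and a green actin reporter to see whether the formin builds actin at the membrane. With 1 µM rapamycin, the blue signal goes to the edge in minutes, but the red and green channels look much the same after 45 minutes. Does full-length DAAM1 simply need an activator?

You cannot tell until it reaches the membrane. Your blue control shows that dimerization works, so actin is probably holding DAAM1 back. Free it by adding 500 nM latrunculin A with your 1 µM rapamycin. Watch every minute until DAAM1 reaches the edge and actin nodes appear, roughly 15–20 minutes later. Then give three quick washes in warm medium that keeps the rapamycin but omits latrunculin. Image straight away, as actin starts returning within two to three minutes. Compare edge actin with cells treated identically without rapamycin.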